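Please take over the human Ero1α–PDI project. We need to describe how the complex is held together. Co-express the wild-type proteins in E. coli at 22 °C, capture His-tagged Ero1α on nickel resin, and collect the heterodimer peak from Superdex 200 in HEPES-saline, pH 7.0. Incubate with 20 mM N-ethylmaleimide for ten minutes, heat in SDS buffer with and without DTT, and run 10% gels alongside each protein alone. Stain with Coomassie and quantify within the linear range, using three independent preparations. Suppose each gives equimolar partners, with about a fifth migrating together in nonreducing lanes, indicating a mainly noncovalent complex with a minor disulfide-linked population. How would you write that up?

The gel reports which bonds survive sample preparation, so I need to ask whether a mostly covalent complex could give this same pattern three times. Unequal Coomassie staining seems unlikely to turn a majority into a fifth, given the single-protein lanes and linear quantification. Chance co-elution is possible because PDI runs large on gel filtration, but nickel capture through Ero1α and equimolar recovery argue for a real complex.

The alkylation worries me more. A disulfide between Ero1α and a PDI active site would normally use the first cysteine of the CGHC motif. In wild-type PDI, the second cysteine sits beside that bond, ready to attack it and release Ero1α. Although 20 mM N-ethylmaleimide should quickly cap exposed thiols at pH 7.0, this cysteine is relatively buried and may be shielded further in the complex. As the proteins unfold in hot SDS, its intramolecular attack could outrun alkylation, separating the partners without any DTT.

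Would I notice? The reduced lanes and individual proteins would look normal, the partners would remain equimolar, and each preparation would lose a similar fraction. The surviving fifth could simply be the share that was trapped in time. Noncovalent binding through PDI's b′ domain is plausible, but it can coexist with a disulfide, so it doesn't settle the question.

For now, I would write that the proteins co-purify as an apparent 1:1 complex, with about a fifth remaining disulfide-linked after native alkylation and denaturation. Before calling it mainly noncovalent, I would add one comparison: quench an aliquot of the same peak with cold trichloroacetic acid, which unfolds the proteins while suppressing thiol exchange, then redissolve it in buffered SDS containing N-ethylmaleimide. A much larger linked fraction would point to loss during the original workup, while an unchanged fifth would support your reading. I am fairly confident that underestimation is a real risk, though I cannot predict its size.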